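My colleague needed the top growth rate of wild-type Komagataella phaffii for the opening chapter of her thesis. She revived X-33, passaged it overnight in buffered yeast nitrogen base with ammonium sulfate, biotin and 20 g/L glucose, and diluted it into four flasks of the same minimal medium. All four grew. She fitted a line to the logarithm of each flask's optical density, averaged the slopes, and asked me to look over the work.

The fitting is sound, but the average probably falls below the maximum, and it does not describe a wild type. X-33 has glycine in place of the conserved cysteine at position 557 of His4. It therefore grows without histidine, but slowly, and agreement among flasks cannot expose a handicap they all share.

For the thesis, she should measure Y-11430 (CBS7435). Despite its catalog label, X-33 retains over 70 other mutations from GS115 and an altered cell wall, which no supplement repairs.

To obtain X-33's own maximum, she should repeat the work with filter-sterilized L-histidine in the overnight passage and the flasks. Her glucose will yield about 10 g/L of dry cells, each gram needing 10–15 mg, so the customary 40 mg/L could run out. I suggest replicates at 0, 150 and 300 mg/L, read hourly and fitted over the exponential stretch. If the two supplemented slopes agree, 150 mg/L suffices, and she can report that dose beside the strain name. There is no dependable correction factor for her old value, but 1 − µ(without)/µ(with) will show the shortfall.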